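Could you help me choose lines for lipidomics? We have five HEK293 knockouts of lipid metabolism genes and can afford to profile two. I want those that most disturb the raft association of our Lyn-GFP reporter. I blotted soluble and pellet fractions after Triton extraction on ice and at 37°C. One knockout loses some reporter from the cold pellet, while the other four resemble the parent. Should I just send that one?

Keep all five in contention for now. Your conditions can catch a severe defect, but a substantially weakened reporter may still pellet on ice, and it dissolves at 37°C regardless. You could be discarding good candidates.

1. Extract parental cells at several temperatures around 20°C, which is only a lightly tested starting value. Select the one where Lyn-GFP first begins entering the supernatant.
2. Lock that setting before looking at knockouts. Treat all six lines with 1% Triton for exactly 10 minutes, keeping buffer, block and clearing spin at that temperature.
3. Collect three or more biological replicates, including your cold and warm conditions and a cytosolic GFP control for lysis.
4. Divide pellet by soluble signal after subtracting background. Compare each knockout with the parent using Welch's t-test, allowing for five comparisons, and shortlist the largest reproducible decreases.

Before paying for lipidomics, confirm by microscopy that the reporter still reaches the membrane. Reduced acylation or altered anchoring proteins can produce the same shift as altered lipids.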